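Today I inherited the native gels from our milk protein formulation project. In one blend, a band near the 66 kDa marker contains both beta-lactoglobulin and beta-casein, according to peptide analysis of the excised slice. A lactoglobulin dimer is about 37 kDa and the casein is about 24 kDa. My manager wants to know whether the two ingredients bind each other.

The sum is tempting, but beta-casein is disordered and self-associates. It might reach that slice unaided, and a real complex might run far above it. I need measured positions. I'll load a concentration series of each pure protein next to the blend, along with a reconstituted complex if I can verify one by pull-down. Then I'll track both proteins along each lane. If each reaches that position alone, the slice cannot establish binding. Membrane proteins would additionally need detergent and lipid matching. Others report mixed results, so I'll test this in our buffer.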